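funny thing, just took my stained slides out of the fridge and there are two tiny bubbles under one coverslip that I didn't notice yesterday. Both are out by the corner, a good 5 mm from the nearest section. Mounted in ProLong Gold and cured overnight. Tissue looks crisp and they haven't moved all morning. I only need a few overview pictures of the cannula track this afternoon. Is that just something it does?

Yes, that's normal. ProLong Gold shrinks a little as it cures, so tiny bubbles can appear or become more obvious near the edges overnight. At 5 mm from the tissue and not moving, they won't affect your pictures, and there's no reason to remount.

Let the slides reach room temperature before imaging so they don't fog, wipe off any condensation, and go ahead with the cannula track. Avoid pressing on the coverslip to chase the bubbles out, as that can damage the sections.

If you're keeping the slides afterwards, seal the edges with nail polish and store them flat in the dark.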